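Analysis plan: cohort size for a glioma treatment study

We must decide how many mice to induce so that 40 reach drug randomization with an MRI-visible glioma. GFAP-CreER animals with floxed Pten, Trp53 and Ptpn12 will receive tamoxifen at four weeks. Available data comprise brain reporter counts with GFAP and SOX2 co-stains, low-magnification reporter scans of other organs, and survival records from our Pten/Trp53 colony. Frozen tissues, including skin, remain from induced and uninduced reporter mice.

A cohort size borrowed from the Pten/Trp53 records could badly overestimate how many mice will survive to develop glioma. That genotype can conceal rare recombination in skin endothelium. With Ptpn12 also deleted, the same cells can produce angiosarcomas in nearly the whole cohort and force early euthanasia.

We will therefore first stain the stored tissues for CD31, beginning with head, extremity and perianal skin. Scorers will select vessels with the reporter channel hidden, then assess reporter overlap in confocal stacks. Each site's labeled fraction will be based on about 3,000 endothelial cells drawn from several mice, giving a 95% upper bound near 0.1% if none is positive.

This risk is established for only one line, and a labeled fraction cannot be converted into tumor incidence. A pilot of the triple genotype, inspected regularly for dark skin lesions, will supply the proportion p that reaches randomization. We will induce 40/p mice, with a margin for uncertainty in p. If vascular tumors remove most pilot animals, we will reconsider the driver before scaling up.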